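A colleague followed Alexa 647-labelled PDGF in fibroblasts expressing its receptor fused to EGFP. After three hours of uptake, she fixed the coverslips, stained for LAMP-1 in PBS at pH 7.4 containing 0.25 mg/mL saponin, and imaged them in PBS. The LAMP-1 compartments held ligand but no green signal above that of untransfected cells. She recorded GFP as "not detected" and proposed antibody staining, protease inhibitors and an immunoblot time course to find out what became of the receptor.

Her reading is sound, and the follow-up can proceed. Missing GFP is suspect when cells are imaged alive, or fixed without permeabilization, because acid may keep the tag dark inside lysosomes. Her staining buffer, however, contained saponin at pH 7.4. The compartments were already open to neutral buffer, so lingering acidity does not explain these images, and there is no reason to repeat them.

The remaining question is whether the receptor went elsewhere or arrived and was digested. Anti-receptor staining can find protein that has lost its fluorescent tag. Repeating uptake with and without lysosomal protease inhibitors tests digestion, since signal that appears only with inhibitors points to delivery followed by breakdown. A no-ligand dish will show whether PDGF drives that delivery.

For the immunoblot, she should follow total receptor over 24 hours. A decline would support degradation, although a steady level would not exclude some delivery. Her figure legend should keep the words "not detected" and mention that the cells were permeabilized.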